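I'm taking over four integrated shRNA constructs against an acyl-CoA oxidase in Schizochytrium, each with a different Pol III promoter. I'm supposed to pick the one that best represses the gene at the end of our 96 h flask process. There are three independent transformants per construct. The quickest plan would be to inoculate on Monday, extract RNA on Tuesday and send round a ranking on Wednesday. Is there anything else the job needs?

Each RT-qPCR value records how transcription and silencing balance out at one culture age. Tuesday's ranking would describe day-old cells, and in Schizochytrium knockdown can slacken later, even with promoters whose native transcripts are fairly steady. The evidence seems to come from a single reporter hairpin, so I can't say how much my constructs will lose, if anything. Docking them all by the same amount would just preserve an order I haven't checked.

I'll keep all twelve lines running and take RNA at 24, 60 and 96 h, with a no-shRNA culture harvested alongside each time. After normalizing to a reference gene that holds across growth phases, I'll express each line's oxidase mRNA as a fraction of its same-age control.

Wherever that fraction stays flat, the early assay will do for that construct in this process. If even the best construct fades too far, I'll try it with and without fission yeast RNA-dependent RNA polymerase, which can steady silencing, and watch growth and titer. The ranking will wait for Friday's 96 h samples.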